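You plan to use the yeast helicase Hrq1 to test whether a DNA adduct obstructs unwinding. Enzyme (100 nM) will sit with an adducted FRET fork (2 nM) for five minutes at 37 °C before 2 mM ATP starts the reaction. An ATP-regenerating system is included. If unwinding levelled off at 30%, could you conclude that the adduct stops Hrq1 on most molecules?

Model answer. Running out of ATP is the obvious worry, but the regenerating system covers that. Less obviously, the enzyme waits with one substrate while deprived of the other. A protein's treatment before time zero can carry over into the reaction, so mixtures of identical final composition need not give identical yields.

Here Hrq1 waits with DNA. For this enzyme, that can mean a plateau near 30% on an undamaged fork that reaches about 70% when Hrq1 waits with ATP instead. The reason is unknown. The adduct could therefore be blamed for a shortfall that would occur without it.

No conclusion is justified until both mixing orders have been compared. Keep the planned reaction, and add one in which Hrq1 spends five minutes at 37 °C with ATP and magnesium and is started with DNA. Match the final concentrations, and run an undamaged fork both ways too. Obstruction is supported if the adducted fork falls below its undamaged control within each order.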